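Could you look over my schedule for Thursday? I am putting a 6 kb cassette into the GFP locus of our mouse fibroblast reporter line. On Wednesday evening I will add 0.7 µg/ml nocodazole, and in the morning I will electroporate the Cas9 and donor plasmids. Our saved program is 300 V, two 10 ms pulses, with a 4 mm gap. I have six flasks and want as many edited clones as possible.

Change that saved program first, because it can wipe out most of an arrested culture. Harvest after 15 hours of drug and drop to 250 V, checking next-day survival against an unpulsed aliquot. Even then, expect only slightly more knock-in. I would leave half your flasks untreated and pulse those at 300 V with nocodazole added straight to the cuvette at 70 µg/ml. That may roughly quadruple apparent editing. Support comes from a single reporter system and experience elsewhere varies, so include a DMSO-only cuvette and sequence both junctions.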